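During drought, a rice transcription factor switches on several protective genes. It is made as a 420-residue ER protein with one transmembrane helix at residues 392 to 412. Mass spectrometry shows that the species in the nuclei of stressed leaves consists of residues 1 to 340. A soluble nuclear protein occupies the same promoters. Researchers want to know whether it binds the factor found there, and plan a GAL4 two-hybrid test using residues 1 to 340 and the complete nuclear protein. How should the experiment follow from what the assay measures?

A two-hybrid signal arises when two fusions associate and bring the GAL4 activation domain to a reporter promoter. For that signal to answer a biological question, each insert should contain whatever the protein has available when it meets its partner.

This requirement causes trouble when tail-anchored proteins meet at the ER. Their anchor regions may bind or position one another, so soluble fragments can give false negatives, and full-length fusions should be the primary test. Here, however, the nuclear species ends at residue 340, well before the helix, and its candidate partner is soluble. No anchor is present in the proposed complex. The planned fragment therefore omits nothing that this species could use, and the ordinary design is correct.

The remaining steps follow from the other ways that growth can appear or fail.

1. Clone residues 1 to 340 followed by a stop codon, and clone the complete partner. Make each with an N-terminal GAL4 DNA-binding domain and, separately, an activation domain.
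2. A transcription factor may activate reporters alone, so test each bait with empty prey vector. If the factor autoactivates, use it as prey. Test each prey with empty bait vector too.
3. Failed transformation also prevents growth, so first recover cells on medium selecting only for the two plasmids.
4. Spot equal cell numbers on histidine selection and the stricter adenine selection. Include a known interacting pair and an unrelated soluble nuclear protein.
5. An absent fusion cannot bind, so check expression by immunoblotting before interpreting a negative.
6. Yeast growth does not establish association in rice, so confirm a positive by co-localization and reciprocal co-immunoprecipitation from stressed leaf nuclei.

Growth that requires both partners supports binding by the nuclear species. No growth leaves the question open, since yeast may lack a necessary modification or cofactor, but gives no reason to add the helix back.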